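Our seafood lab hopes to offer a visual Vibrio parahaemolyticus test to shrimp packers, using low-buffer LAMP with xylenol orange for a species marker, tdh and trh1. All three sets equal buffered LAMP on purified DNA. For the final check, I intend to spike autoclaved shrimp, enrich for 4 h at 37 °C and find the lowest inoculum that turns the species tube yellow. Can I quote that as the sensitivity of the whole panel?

A yellow tube arises when amplification releases enough acid to overcome the buffering in the reaction, so product can form without the colour following. That happens with a trh1 set and xylenol orange in spiked, autoclaved shrimp, possibly because weak amplification makes too little acid. Colour can demand about a thousandfold more starting cells than qPCR or buffered LAMP, even with good purified DNA results and other targets reading correctly. You therefore need three separate sensitivities.

Allow a day or two. Spike target-free shrimp in replicate with tenfold steps spanning 1 to 10,000 CFU per 2.5 g, covering all three genes, and keep unspiked controls. After enrichment, test the same extracts by colour and by qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min). If packers will submit raw shrimp, do this in raw shrimp too, where 16 h of enrichment is workable.

Quote each gene's own limit, and require reference testing of negatives for any gene where colour does worse. For the rest, confirm negatives that would clear a lot until colour also agrees on naturally contaminated shrimp.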